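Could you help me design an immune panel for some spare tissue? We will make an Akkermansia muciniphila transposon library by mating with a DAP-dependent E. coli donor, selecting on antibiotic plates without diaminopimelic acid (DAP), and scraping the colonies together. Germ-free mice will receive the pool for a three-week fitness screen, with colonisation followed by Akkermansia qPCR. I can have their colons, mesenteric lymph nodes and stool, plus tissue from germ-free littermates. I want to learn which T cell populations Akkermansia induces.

Before the panel can tell you about Akkermansia, you need to know whether it is alone in these mice. With Bilophila wadsworthia libraries made using the donor MFDpir, E. coli can appear in the stool DNA of library-only animals despite selection without DAP. It probably comes from surviving donor cells. Your library will be made in much the same way, and your qPCR cannot see E. coli, so arrange the following with the screen team.

1. Reserve some of the actual gavage suspension. Plate it aerobically on LB with and without DAP, where Akkermansia will not grow. Run the donor alongside as a positive control.
2. Plate weighed, fresh stool from your mice in the same way. Test colonies from either source for a donor marker such as pir.
3. Freeze stool too. Shotgun profiling can reveal E. coli DNA if plating is impractical, though it will not establish viability. Multiply relative abundance by a total flow cytometry cell count to estimate each species' load.
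4. If the suspension contains donor, try adding an independent counterselection that Akkermansia tolerates, and plate again before dosing. The original antibiotic does nothing against a donor expressing the transposon's resistance gene.
5. At harvest, stain lamina propria and lymph node cells with a viability dye and for CD45, CD3, CD4, CD8, Foxp3, RORγt and T-bet. Add CXCR5 and PD-1 for follicular helper cells.

The purity results determine what the comparison with littermates means. If inoculum and mice are both negative, proceed and give the detection limit. If testing cannot be arranged, describe the mice as given the library and say that donor carryover was not ruled out.

If E. coli is present, it might account for all, some or none of a T cell shift. Report a mixed exposure, and repeat the key stains in mice given pure Akkermansia before naming it as the inducer.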